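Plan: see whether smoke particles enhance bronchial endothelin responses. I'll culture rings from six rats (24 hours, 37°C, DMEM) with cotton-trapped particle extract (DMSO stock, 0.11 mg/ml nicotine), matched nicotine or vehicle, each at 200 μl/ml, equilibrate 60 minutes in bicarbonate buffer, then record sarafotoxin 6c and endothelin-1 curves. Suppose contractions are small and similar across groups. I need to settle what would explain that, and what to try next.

The likeliest explanation is that DMSO has damaged the rings in every group, so I should repeat with far less solvent. Adding 200 μl/ml gives 20% DMSO, roughly 2.8 M, and 24 hours of that at 37°C would severely injure smooth muscle. Uniformly weak contractions would therefore say nothing about whether particles enhance endothelin responses.

I'll check whether the intended volume was 0.2 μl/ml, then keep DMSO matched and at or below 0.1% (1 μl/ml), concentrating the stock if necessary. Before recording the curves, I'll test each ring with 60 mM potassium, including medium-only controls. Strong contractions in medium alone and low DMSO, with little response after 20%, would confirm solvent injury.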